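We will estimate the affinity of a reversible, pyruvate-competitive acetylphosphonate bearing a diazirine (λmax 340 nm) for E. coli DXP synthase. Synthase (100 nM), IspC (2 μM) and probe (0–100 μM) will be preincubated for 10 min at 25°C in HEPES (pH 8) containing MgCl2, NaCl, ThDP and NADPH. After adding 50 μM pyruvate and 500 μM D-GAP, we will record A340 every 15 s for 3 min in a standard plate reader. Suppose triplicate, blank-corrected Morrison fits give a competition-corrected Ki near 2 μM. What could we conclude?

We are watching NADPH disappear as IspC reduces DXP, so what else changes A340? The diazirine absorbs there, but weakly: 100 µM contributes roughly 0.01–0.03 absorbance units per centimetre. That is an essentially constant offset, so a probe that inhibited nothing would leave our slopes unchanged.

Could the reader crosslink it? We would need to modify a substantial share of the enzyme, which with such a weak absorber usually takes minutes under a dedicated UV lamp. Thirteen brief readings should photolyse a negligible fraction, and the preincubation involves no measuring light.

Could we be inhibiting IspC instead? That would also flatten the slope, but IspC is in twentyfold molar excess and would have to lose much of its activity to become limiting. An acetylphosphonate targets ThDP chemistry, which IspC does not use, and lacks fosmidomycin's chelating hydroxamate. Supplying DXP directly would check this, but interference at a few micromolar is unlikely.

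We can conclude that the probe inhibits DXP synthase with a reversible Ki of about 2 µM under these conditions. That is well above the 100 nM enzyme concentration, so we are not simply titrating active sites. Whether it photolabels efficiently needs a separate experiment with deliberate irradiation.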